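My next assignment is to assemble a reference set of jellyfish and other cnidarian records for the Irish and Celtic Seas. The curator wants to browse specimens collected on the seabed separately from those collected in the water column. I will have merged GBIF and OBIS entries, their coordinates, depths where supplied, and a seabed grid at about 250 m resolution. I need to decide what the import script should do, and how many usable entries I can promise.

I should not promise a number yet. Among pooled marine records from northern European seas, roughly half of those with a depth are deeper than the seabed in their pixel. An import rule that silently refused them could discard much of the collection, including good entries, because the real bottom varies within each pixel.

Labs differ in the results they get, so I will test my cnidarians before quoting that fraction. From the entries with depths I will pick a random sample. I will count known bottom dwellers, such as sea pens, and all the other taxa, then apply the pixel filter and count both again. A big reduction on either side will mean that I cannot call it minor cleaning.

The script itself will have two stages. The first will use the 500 m contour, excluding entries reported deeper than that but placed on its shallow side. Hardly anything should fail there, and I must not take comfort from it, since an entry from shallower water has no way of failing.

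The second stage will set each remaining depth against its own pixel, allowing for whatever accuracy was reported. Entries above the bottom will be marked planktonic, entries at the bottom benthic, and entries beneath it below-seafloor. Those last ones will stay in the reference set with a visible flag, but will appear in neither habitat view. The log will show each stage's losses on its own line.

The curator may well ask whether the flagged entries are mistakes. I will explain that the disagreement alone does not reveal whether the depth, the coordinates or the grid is off. And if the seabed view looks thin, that will not be enough to say that the seabed has been neglected.

I will do the sample count first and base my estimate on it.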